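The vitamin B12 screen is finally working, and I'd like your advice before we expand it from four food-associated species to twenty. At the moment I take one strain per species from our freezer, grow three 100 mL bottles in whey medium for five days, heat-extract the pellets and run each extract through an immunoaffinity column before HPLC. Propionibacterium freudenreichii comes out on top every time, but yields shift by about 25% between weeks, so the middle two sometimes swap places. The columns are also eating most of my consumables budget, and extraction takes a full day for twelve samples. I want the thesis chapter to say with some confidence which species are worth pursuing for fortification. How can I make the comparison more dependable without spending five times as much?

I'd screen all twenty cheaply, then spend the columns on several strains of the best few species. B12 yield varies widely within species, so one strain can't support a species ranking, however often you repeat it.

Start with documented producers where you can, since even a type strain may carry a broken gene that would knock a good species off your shortlist. Where genomes exist, check your strain's B12 genes for premature stops, frameshifts and truncations, and swap it if other strains have the pathway intact.

Grow one 20 to 25 mL culture per strain in each of three separate weeks, keeping inoculum, headspace ratio, whey lot and cobalt supply constant. Include your P. freudenreichii in every extraction batch, randomize the order, and analyze log yields with week as a block. Smaller pellets can be heat-extracted together in one rack.

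Measure these with the Lactobacillus leichmannii microplate bioassay, first checking it against HPLC on your current four. It also responds to pseudovitamin B12, which humans can't use, so treat it only as a shortlist. If setting it up would take too long, pool each strain's three extracts onto one column, which costs twenty columns but hides the variation.

Then take three independent strains from each of the top three species through immunoaffinity HPLC in three separate weeks, using 27 columns plus a few for spiked recovery checks. Make sure your HPLC separates the pseudovitamin, which the columns also capture. Report yield per liter with confidence intervals and group species into tiers. Your middle two may simply be tied.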